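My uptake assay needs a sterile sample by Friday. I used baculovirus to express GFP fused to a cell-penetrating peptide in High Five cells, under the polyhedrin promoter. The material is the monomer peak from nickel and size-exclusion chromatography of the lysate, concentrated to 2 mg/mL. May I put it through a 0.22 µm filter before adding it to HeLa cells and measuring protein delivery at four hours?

Protein carried loose inside a baculovirus envelope reaches cells with the virion only while it stays enclosed. Filtering concentrated virions can badly impair that delivery despite a healthy titre, which is why those preparations are filtered only while dilute.

Your sample is a purified monomer that enters cells by its own peptide, so there is no envelope to damage. Filter it as usual through a sterile, low-binding 0.22 µm unit. Remeasure the concentration to allow for ordinary adsorption, calculate your doses from that value and run the assay.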